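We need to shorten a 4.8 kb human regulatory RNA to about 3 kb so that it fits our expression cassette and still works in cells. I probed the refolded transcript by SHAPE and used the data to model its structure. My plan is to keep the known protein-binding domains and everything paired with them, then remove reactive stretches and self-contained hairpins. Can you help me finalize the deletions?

Before cutting, fold the full sequence without SHAPE or a distance limit, and provisionally protect both strands of probable long-range helices from either model. Your data describe the dominant refolded conformation, so those reactive stretches and hairpins may hold partners that pair only transiently or with proteins. Resampling the restrained fold may never reveal them. Do not drop a candidate for being reactive or locally paired. Where one blocks a needed deletion, test it by disruption and compensatory rescue. Both folds can miss contacts, so assay the shortened RNA in cells too.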